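Cells react to being prepared, and an experiment begun too soon inherits the reaction. Muscle precursors given DNA while in suspension often stay rounded and form few fibres, possibly because detachment and the concentrated delivery polymer stress them. Treating an attached, nearly confluent layer works better.

Similarly, intestinal organoids, miniature gut tissues, are propagated by breaking them apart. A low dose of interferon gamma reduces establishment of fresh fragments but is tolerated ninety minutes later, for unknown reasons. In both cases, an apparent property of the cells depends on their recent handling.

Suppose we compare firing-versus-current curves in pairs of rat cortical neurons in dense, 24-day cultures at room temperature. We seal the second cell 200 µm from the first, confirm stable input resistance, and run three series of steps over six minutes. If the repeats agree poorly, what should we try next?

More repeats are tempting, but these cells too have just been disturbed. The pipette's outflow and touch correspond to detachment or breakage, and the first series to the premature dose. Mechanosensitive channels open, and a calcium wave spreads to some neighbours. These briefly fire about 25% more, so their recovery resembles deterioration of the recording.

Unlike detachment, sealing cannot be omitted, so the remedy follows the organoids. Approach with the lowest pressure that keeps the tip clean, then wait ten minutes, and at least five, after the latest seal before measuring either cell. Restart the clock after any further approach. Do not shorten the wait because input resistance is steady, since it stays unchanged even while excitability is raised.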